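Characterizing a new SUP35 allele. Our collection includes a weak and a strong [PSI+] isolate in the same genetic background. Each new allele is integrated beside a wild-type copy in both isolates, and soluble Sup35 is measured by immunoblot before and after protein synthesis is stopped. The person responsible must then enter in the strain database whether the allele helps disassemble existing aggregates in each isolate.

1. Build a control with two wild-type copies for each isolate, matching total expression. Differences in variant or protein level would confound the comparison.

2. Run a cycloheximide pilot on both controls, starting with about 100 minutes. Aggregates still capture monomer when none is being made, so expect soluble Sup35 to drop in the weak isolate. The readily fragmented strong isolate may show no drop, so each needs its own baseline.

3. Sample at least five log-phase cultures per strain, then divide each between cycloheximide and cycloheximide with 3 mM guanidine hydrochloride. Collect both at the pilot's interval. Guanidine inhibits Hsp104, whose fragmentation of aggregates can release protein.

4. Incubate lysate in 2% SDS at 53°C and quantify what enters the gel. Boil another portion to measure the total. The milder treatment leaves polymers intact, which separates them from soluble protein.

5. Compute R = soluble after / soluble before, and compare the mutant with its own wild-type control. This comparison matters most. In the weak isolate, enhanced release may do no more than erase the drop, so demanding R above 1 creates false negatives.

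6. Enter a positive only when mutant R significantly exceeds control R and guanidine significantly lowers mutant R. The returning decline shows that the protein remains capturable, which argues against poor incorporation. Wild type with guanidine reveals the drug's general effect.

7. Run semi-denaturing agarose gels to verify the treatments. Polymers should become smaller with cycloheximide and be larger with guanidine included.

8. Retest negatives with a greater proportion of mutant protein, because sensitivity depends on dose. Do not demand curing, since a positive allele can leave colony color unchanged.

9. Word the entry as "enhanced resolubilization, inferred." Neither rate nor net clearance is measured. The approach rests on one mutant and a kinetic model, so repeat every control for each allele.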